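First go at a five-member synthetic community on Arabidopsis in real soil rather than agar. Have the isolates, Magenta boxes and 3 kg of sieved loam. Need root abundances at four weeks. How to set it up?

I'd sterilize the loam so you can count by plating. Irradiate at 25 to 50 kGy, or autoclave twice, 48 hours apart, and rest it for two weeks. Even 50 kGy can leave survivors, so meanwhile incubate and plate a moistened sample. If anything grows, autoclave and retest. Mix 2:1 with sterile sand and use 100 g per vented box at 60% water-holding capacity, with ten inoculated, five uninoculated and five inoculated but unplanted boxes.

Grow the isolates separately, wash, and mix equally using OD calibrated to CFU. Add 10^6 total CFU per gram, plating the mix to record starting proportions. Transplant four sterile week-old seedlings per box and grow at 22°C with ten-hour days.

At four weeks, pool roots by box, wash, weigh, grind and plate, checking that the uninoculated boxes give no colonies. If colonies look alike, or you want unsterilized soil with native competitors, use strain-specific qPCR instead.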